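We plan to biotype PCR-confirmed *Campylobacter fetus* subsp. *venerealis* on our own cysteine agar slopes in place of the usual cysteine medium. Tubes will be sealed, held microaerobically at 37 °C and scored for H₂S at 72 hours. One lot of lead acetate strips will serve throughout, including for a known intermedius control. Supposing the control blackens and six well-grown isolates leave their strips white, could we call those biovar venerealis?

Most people would first suspect dud strips, but a black control from the same lot would answer that.

My concern is that you would infer an inability from a single look. Until enough time has passed, a sluggish process and an absent one give the same reading, and a brisk control cannot tell you how long to wait. Biochemists meet this when refolding enzymes with a helper protein that keeps rebinding the subunits and delays their assembly. The opening minutes of the assay make recoverable enzyme look lost.

Your equivalent would be an intermedius isolate that releases H₂S slowly, however well it grows. You would file it as venerealis, and so overcount that biovar. In the usual medium, about a fifth of intermedius isolates are still negative at 72 hours, and most of those turn positive by five days. I suspect your slopes will also have latecomers, but their timing is untested.

So the six would be pending, since a 72-hour negative does not establish venerealis. Read them again at five days, beside an uninoculated tube to help expose contamination. Run L-cysteine transporter PCR on persistent negatives, taking 714 bp as intermedius and 310 bp as venerealis. For this first batch, run it on the positives too, which should show how well each reading works on your agar.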